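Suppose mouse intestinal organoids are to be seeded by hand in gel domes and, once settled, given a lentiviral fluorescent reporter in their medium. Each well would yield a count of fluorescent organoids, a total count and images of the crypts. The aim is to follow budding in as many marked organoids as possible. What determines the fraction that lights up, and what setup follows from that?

Pilot Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels as your first choice.

To be counted, an organoid must receive vector and then express it. The positive fraction is therefore the fraction reached multiplied by the fraction of those that express. Embedding puts gel in the vector's path, so poor delivery caps the count however good the reporter is.

In patient-derived triple-negative breast cancer organoids, set Matrigel pushes that first factor close to zero, while the composite gives about 90% labeling. That gain is not established for intestine, although the mixture does preserve crypt shape. Keep its proportions, because 1 wt% microgels or a 2:1 slurry-to-Matrigel ratio shortens and widens crypts.

To isolate delivery, vary only the gel. Apply one overnight dose over set composite, pure Matrigel and Matrigel diluted 1:1 with medium, since having less Matrigel may be enough. Add vector-free wells to define background, and suspension-transduced organoids to test expression without a barrier.

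Adopt whichever gel labels well and keeps its shape. If only the suspension control glows, transduce before embedding. If nothing does, check the vector and dose.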